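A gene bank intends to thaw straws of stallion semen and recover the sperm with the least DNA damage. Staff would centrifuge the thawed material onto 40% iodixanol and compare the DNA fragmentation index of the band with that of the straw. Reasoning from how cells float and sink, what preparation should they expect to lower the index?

Lowering the index requires leaving damaged cells behind. In fresh stallion semen, both damaged and good sperm float on 40%, but most damaged ones sink in 30%. The dividing density is therefore that of 30%.

Assume, as the step needing verification, that freezing and thawing preserve these densities. Good sperm suspended in 30%, with 40% underneath and 20% overhead, should then reach the 20%/30% interface during 20 minutes at 1,000 × g.

The bank should run that arrangement on spare straws, comparing count, viability and fragmentation in each band with the thawed sample before committing valuable stock.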